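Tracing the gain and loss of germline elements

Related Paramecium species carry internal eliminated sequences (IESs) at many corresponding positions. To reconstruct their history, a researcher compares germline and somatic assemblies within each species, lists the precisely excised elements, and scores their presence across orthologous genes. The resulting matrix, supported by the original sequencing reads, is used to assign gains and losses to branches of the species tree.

An apparent loss can conceal a gain. If a second IES arises a few bases from an older one, alignment tends to join them into a single insertion. A filter demanding one exact TA-bounded excision then generally rejects it, since that excision would also erase the retained DNA between them. A locus with two elements is scored as having none.

Before any absence enters the matrix, collect the failed insertions for that species. Also locate uncalled positions where germline read alignments end in excess, and reconstruct their germline sequence. At each somatic junction, identify two nearby TAs and look for them, identically spaced and with the same intervening bases, inside the germline segment. Consider spacings from one base to the shortest that the aligner resolves dependably.

Score a pair when both parts have TA boundaries, neither is shorter than the smallest trusted IES of that species, and their joint removal returns the exact somatic sequence. Mark competing divisions as ambiguous, and demand read support through the spacer and outer junctions.

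Neither the abundance of such pairs nor the accuracy of this test is well established. Loci that determine an evolutionary conclusion should therefore be amplified and sequenced from independently prepared DNA.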